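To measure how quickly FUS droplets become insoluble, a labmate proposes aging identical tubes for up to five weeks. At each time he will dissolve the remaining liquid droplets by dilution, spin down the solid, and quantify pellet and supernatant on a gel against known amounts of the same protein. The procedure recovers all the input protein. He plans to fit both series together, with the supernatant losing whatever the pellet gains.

Keep the joint fit. Both measurements are calibrated amounts and all the protein is recovered, so conservation of mass supplies the link between them.

Such a link becomes unsafe when aging is followed through NMR polarization transfer. In droplets of a FUS fragment, the INEPT signal from mobile chains increases over weeks even with solid evident by cross-polarization. Laboratories have not all found this, so spectroscopists should fit those signals separately and look for it in their own preparations. Those intensities depend on molecular motion as well as quantity. A band on a denaturing gel, read within its calibrated range, does not depend on how freely the protein moved in the droplet.

He should write the pellet amount as P(t) and the supernatant as T − P(t), where T is the input. An exponential approach to a plateau is a reasonable starting form, or a sigmoid if there is a lag. Replicate tubes will provide the weights, and the residuals will show whether the shape is adequate.

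The plan can go ahead as written, with one set of kinetic parameters for both fractions.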